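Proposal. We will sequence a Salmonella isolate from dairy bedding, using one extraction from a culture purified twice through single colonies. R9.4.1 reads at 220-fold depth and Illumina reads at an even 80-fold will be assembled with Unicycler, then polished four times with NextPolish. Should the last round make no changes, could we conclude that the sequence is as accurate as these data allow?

Review. A mixed culture is the customary objection, but your two colony purifications answer it.

My concern is that one correction method is being used to certify its own work. When it stops making changes, it has run out of faults that it can fix, which may be far from all of them. Getting further can require a step that initially makes things worse.

NextPolish probably stalls at sites where short reads are ambiguous, such as repeats. Your long reads can repair these, and the homopolymer indels they introduce are mostly ones that NextPolish removes. As written, you could reach a perfectly stable sequence with several dozen errors and wrongly call it the limit of your data.

Please insert one round of medaka, with the model corresponding to your basecaller, between Unicycler and NextPolish. State in the proposal that this should raise errors from tens to thousands, so that nobody abandons the run there, and that roughly six should remain at the end. Keep your four NextPolish rounds, and use both read sets to inspect sites where the final assemblies with and without medaka disagree.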